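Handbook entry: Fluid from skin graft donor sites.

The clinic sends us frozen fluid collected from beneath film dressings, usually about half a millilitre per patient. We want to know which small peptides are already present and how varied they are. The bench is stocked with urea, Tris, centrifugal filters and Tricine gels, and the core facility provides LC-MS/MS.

Simply denaturing in urea and filtering leaves many peptides unrecovered, reducing both gel bands and identifications. Use these steps instead.

1. Combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest at 0.05% final or trifluoroacetic acid at 0.1%. The additive matters most and must precede filtration, probably because it reduces peptide binding.
2. Leave for 30 minutes at room temperature to allow extraction.
3. Centrifuge through a buffer-rinsed 30 kDa regenerated cellulose unit at 14,000 g for 30 minutes to remove large proteins. Follow with 100 µL of the same buffer and pool, to collect residual peptides.
4. Silver-stain about 22 µL on a 10–20% Tricine gel, with 1 µL of unfiltered fluid for reference.
5. Acidify, desalt and submit without digestion, which preserves the native peptide ends.

These conditions have had limited testing, so compare both additives with plain urea on your first sample and choose by unique peptide count. Re-extract any sample with a sparse urea-only lane before drawing conclusions.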